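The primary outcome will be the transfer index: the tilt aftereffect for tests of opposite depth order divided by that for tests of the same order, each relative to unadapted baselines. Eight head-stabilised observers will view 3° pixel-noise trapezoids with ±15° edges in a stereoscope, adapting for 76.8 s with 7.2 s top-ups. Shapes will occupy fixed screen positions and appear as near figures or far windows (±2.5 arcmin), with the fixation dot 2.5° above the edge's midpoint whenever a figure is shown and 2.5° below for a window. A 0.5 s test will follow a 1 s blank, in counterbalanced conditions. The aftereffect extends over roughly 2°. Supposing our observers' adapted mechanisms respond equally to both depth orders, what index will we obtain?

Mechanisms that respond equally to both depth orders should give an index near 1, provided that the test edge falls on the retinal region that was adapted. The tilt aftereffect is largely retinotopic, so we need to ask whether gaze changes more when depth order changes. Small fixation errors or a vergence change of a few arcminutes would be negligible against a 2° spread, but our fixation arrangement introduces a much larger movement.

On same-order trials, the dot stays put and the test lands on the adapted region. On opposite-order trials, the dot moves from 2.5° above the edge's midpoint to 2.5° below it, or the reverse, while the shape stays fixed on the screen. The 1 s blank and 0.5 s test give observers time to follow it, displacing the edge by 5° on the retina. An edge about 3° long that was adapted 1–4° below fixation will be tested 1–4° above it. There is no overlap, and even the nearest ends are about 2° apart, at the limit of the aftereffect's reach.

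The numerator will therefore collapse while the denominator stays intact. Baseline subtraction removes position-dependent biases but cannot restore missing adaptation. Counterbalancing will not help because both directions of reversal carry the same displacement, and head stabilisation does not prevent eye movements.

Before collecting data, we should put the fixation dot in one position relative to the edge for both figures and windows, which should give an index near 1 under our assumption. A same-order condition with a 5° fixation shift would measure the loss due to displacement alone.

As currently designed, the experiment will give an index near 0, perhaps slightly above, falsely suggesting selectivity for depth order even though the mechanisms have none.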